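Galectin-8 staining is meant to tell us how many compartments in a cell have been punctured, because this protein collects at the holes. Give macrophages a fast calcium chelator and the spots around engulfed bacteria vanish. Yet the holes remain. The marker has stopped arriving, probably because it needs escaping calcium. An intervention can silence the witness while the event continues.

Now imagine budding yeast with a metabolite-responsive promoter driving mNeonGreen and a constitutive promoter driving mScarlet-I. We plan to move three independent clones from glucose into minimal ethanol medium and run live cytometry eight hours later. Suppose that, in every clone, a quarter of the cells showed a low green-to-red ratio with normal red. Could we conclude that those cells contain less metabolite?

Once again, a broad disturbance reaches the steps between event and signal, and weakening any of them lowers the reading. The medium shift is our chelator, and green fluorescence is our marker. This shift strongly acidifies a subset of yeast cells. You might expect both colours to suffer equally, given their similar commonly quoted pKa values, but mNeonGreen dims, probably through quenching, and mScarlet-I holds up. Our dim quarter could therefore have ordinary metabolite levels and ordinary promoter activity. Three clones would simply reproduce the artifact three times.

We need a readout that survives the shift. Rebuild the sensor with mScarlet-I, confirm its response to a known stimulus, and divide red height by forward-scatter height in unbudded singlets. Check that a constitutive red control stays unimodal. Add the pH reporter pHluorin2, leaving out mNeonGreen because their spectra overlap, and compare the acidic and less acidic groups at four and eight hours. Consider a metabolite explanation only if they still differ in red over scatter.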